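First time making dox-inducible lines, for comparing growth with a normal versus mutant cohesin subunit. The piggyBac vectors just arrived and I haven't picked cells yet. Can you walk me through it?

I'd use hTERT RPE-1 cells, whose stable, near-diploid karyotype suits cohesin work. HCT116 transfects more easily, and a disease-matched line is better for tissue-specific questions.

1. Sequence the vectors and check that you have rtTA and a transposase plasmid. Use tetracycline-free serum.
2. Run a kill curve, since RPE-1 is often resistant to hygromycin and tolerates puromycin.
3. Transfect or electroporate about 2 µg of transposon and 0.5 µg of transposase per 6-well. Make wild-type, mutant and empty lines together, plus a control without transposase.
4. Start selection after 48 hours and continue until that control dies, usually in one to two weeks. Keep three independent pools each to avoid clonal effects, and freeze them early.
5. Test 0, 10, 30, 100 and 1,000 ng/mL dox for 48 hours. Choose doses giving matched, near-endogenous expression, and stain to check uniformity.
6. Seed about 1,000 cells per 96-well and follow growth for five days with and without dox, refreshing it every two days. Compare each line with its own uninduced control across three runs.

Endogenous protein can mask a loss-of-function mutant. If growth looks identical, deplete it with an siRNA against a UTR your constructs lack, and check chromosome spreads for cohesion defects.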